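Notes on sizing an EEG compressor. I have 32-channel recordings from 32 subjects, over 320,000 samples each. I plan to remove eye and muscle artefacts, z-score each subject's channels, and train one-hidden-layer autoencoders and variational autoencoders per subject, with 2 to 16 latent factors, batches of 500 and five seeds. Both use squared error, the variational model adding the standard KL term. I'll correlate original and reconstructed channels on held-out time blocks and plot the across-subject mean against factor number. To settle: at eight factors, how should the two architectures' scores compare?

Volume conduction makes EEG channels strongly correlated, so eight components might retain roughly 80–90% of the variance in cleaned recordings. A shallow autoencoder should approach the eight-component PCA solution, giving correlations around 0.89–0.95. The variational model has the same bottleneck but also pays for the information it encodes. With over 320,000 samples and only hundreds of weights, there is little overfitting for that penalty to correct.

The main risk is that the KL term switches factors off. In the linear approximation, squared error summed over channels plus the standard KL term corresponds to a decoder noise variance of 0.5, so components with eigenvalues below about 0.5 go unused. The total variance is 32, and the eighth eigenvalue plausibly lies near that threshold. Losing one or two such components would cost only about 0.01–0.02 in correlation. Severe collapse would need a much heavier penalty, as arises if error is averaged over channels while KL is summed, which raises the threshold to 16. That is worth checking in the code, but it is not inherent in the plan.

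At eight factors, the ordinary autoencoder should score about as well as PCA, and the variational model should be close but somewhat lower. With summed error and reconstruction from posterior means, the gap should be a few hundredths at most, while sampling the latents would widen it. The variational curve may also flatten earlier towards 16 factors as additional units go unused.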